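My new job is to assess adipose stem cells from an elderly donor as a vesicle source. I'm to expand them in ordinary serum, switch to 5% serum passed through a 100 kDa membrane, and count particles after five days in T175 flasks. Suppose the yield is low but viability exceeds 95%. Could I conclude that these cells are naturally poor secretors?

Between expansion and measurement, the cells' food supply goes through a sieve. A barrier fine enough to catch a contaminant can catch needed ingredients too, so later performance partly reflects what was taken away.

In this case, nearly nine tenths of the serum protein and about half the TGFβ activity would leave with the bovine particles. Fewer divisions would mean fewer cells releasing vesicles, and I could reject a good donor because of my medium. Viability would only tell me that the cells hadn't died.

So I couldn't conclude that. Ultrafiltered serum can itself slow stem cell growth, and going to 10% isn't a dependable rescue. I'll bring the serum to 10% PEG 6000, chill it overnight at 4°C, spin for 30 minutes at 1,500 × g, and use the sterile-filtered supernatant at 5%. On limited evidence, this depletes equally well, keeps about four times the protein and sustains growth. Before judging the donor, I'll confirm five-day proliferation against untreated serum, then estimate yield by subtracting the particles in identically processed cell-free medium.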